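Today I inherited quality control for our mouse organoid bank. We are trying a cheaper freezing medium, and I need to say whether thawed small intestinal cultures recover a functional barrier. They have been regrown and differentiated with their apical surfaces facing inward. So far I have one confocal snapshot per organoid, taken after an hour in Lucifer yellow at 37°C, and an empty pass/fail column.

I cannot fail these for glowing. Healthy human jejunal enteroids can concentrate this dye, probably through inward-facing BCRP. Ours might too, although reports are inconsistent, so I will check unfrozen mouse controls first.

If those accumulate it, I will preload thawed cultures with 100 µM at 37°C for around half an hour. Then I will track lumen/bath intensity, relative to its postloading value, for 90 minutes with calcium present. Passing requires a steady signal that drops after 30 minutes in excess EDTA. Never filling could mean either leakage or weak pumping.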